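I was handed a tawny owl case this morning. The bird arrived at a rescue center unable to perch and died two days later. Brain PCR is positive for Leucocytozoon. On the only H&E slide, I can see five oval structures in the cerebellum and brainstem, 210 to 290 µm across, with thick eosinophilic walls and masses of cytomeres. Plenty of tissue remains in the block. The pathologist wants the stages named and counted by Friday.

The usual call would be five megalomeronts, based on size, wall and cytomeres, but a vessel stuffed with ordinary meronts shows those same features. I could be turning many small parasites into one large one and overlooking blocked brain vessels. I need to know whether each wall belongs to a vessel.

I will request neighboring 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, plus deeper levels in case this plane missed a central body, the hugely enlarged host nucleus. Hybridization will only give me identity. If Haemoproteus is also present, I need a probe for each genus, because its megalomeronts lack that nucleus anyway.

For actin, I will use pH 6 citrate retrieval for 20 minutes at 97 °C, followed by 30 minutes in clone 1A4 at 1:500, adjusting against this owl's normal vessels on the slide. I am looking for stained muscle layers or pericytes in or hugging the wall.

Then I will check the anatomy. Is there a flat to cuboidal lining, perhaps with tiny probe-positive parasites in vacuoles? Are erythrocytes enclosed by an unbroken wall? Does the outline branch or join infected capillaries? Inside, a cluster should resemble blurred grapes, each with cytomeres, usually paler near the edge and darker centrally.

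I want several signs to agree across sections, since myofibroblasts can make a capsule actin-positive and rupture can let blood in. A blank endothelial stain means nothing unless normal vessels label.

If actin and anatomy agree, I will write "intravascular meront cluster," give the diameter as the cluster's, and describe occlusion, gliosis and inflammation. One enlarged cell with a central body earns "megalomeront." Anything else stays "large exo-erythrocytic structure, stage undetermined." The evidence behind these criteria is slim, so I will try tracing each suspected cluster into a recognizable vessel.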